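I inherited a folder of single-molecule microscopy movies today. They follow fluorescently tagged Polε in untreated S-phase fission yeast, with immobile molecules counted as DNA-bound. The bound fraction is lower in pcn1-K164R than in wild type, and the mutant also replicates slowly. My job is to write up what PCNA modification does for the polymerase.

I can't blame missing modification when the clamp itself probably works poorly. Bound Polε should survive deletion of either the ubiquitin ligase Rad18 or the SUMO ligase Pli1, and rad18Δ should barely slow bulk replication. The literature is inconsistent, so I'll image both deletions and time their replication myself. If only K164R suffers, I'll write "probably hypomorphic allele" and claim no role for modification.

For ubiquitylation's quieter effects, I'll examine rad18Δ for late regions falling behind, less PCNA on chromatin and more single-stranded gaps. K164R must share those, with the double mutant no worse.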